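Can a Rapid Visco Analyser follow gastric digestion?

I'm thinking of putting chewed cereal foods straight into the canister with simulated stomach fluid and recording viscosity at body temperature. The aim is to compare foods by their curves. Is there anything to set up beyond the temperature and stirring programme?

Best answer: Yes, check the mixing. In the smooth canister, the paddle carries chewed cereal around without mixing it well. This has only been described in passing, so inspect each food by halting a trial early and looking for a clump on the paddle.

Three plastic strips (1 × 1 × 50 mm), mounted vertically and evenly on the wall, give mixing with about 1 mm to the standard paddle. The spikes you'll then see may be snagged fragments, so their duration only suggests disintegration speed.

If any food drags, add strips, confirm mixing and compare every sample that way.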